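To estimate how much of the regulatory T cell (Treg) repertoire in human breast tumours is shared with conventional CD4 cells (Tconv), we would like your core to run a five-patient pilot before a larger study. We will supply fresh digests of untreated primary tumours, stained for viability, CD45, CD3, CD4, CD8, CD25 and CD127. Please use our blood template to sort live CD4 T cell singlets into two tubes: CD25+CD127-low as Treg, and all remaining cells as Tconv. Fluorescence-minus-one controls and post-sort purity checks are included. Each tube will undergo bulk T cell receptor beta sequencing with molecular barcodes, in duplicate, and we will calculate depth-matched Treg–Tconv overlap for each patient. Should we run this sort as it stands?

Let's think about what would put the same receptor sequence in both tubes. It could be a clone that really contains both cell types, or a clone of one type that we've split with our gate. Unequal depth and sampling noise are reasonably covered by the matching, barcodes and duplicates. Digestion can clip surface markers, but a serious loss should be visible in the staining.

The blood template gives me more pause. It works in blood because most conventional cells there are resting, with little CD25 and plenty of CD127. In a tumour, conventional cells meeting antigen raise CD25 and lower CD127, so some should land squarely in the Treg gate. Their less activated sisters go into the other tube, and we score that as sharing. It can run the other way too, because "all remaining cells" includes any Tregs with dim CD25.

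Would that be just a small error? I wouldn't count on it, because the activated cells are likely to be the expanded clones, which we detect most easily. If a 1,000-cell conventional clone puts a tenth of its cells in the Treg gate, that's 100 cells, and it should appear convincingly in both duplicates. The fluorescence-minus-one controls only show where background ends, and the purity check only shows that cells still fall in the gate we drew. Both could look perfect, and all five patients could share the same bias.

So we need more evidence of identity at the point of sorting. Staining a spare aliquot would estimate contamination, but wouldn't tell us which sequences came from it. FOXP3 helps, although activated human conventional cells can express some, so I'd pair it with Helios and leave the intermediate cells out. That means fixation, which can compromise an RNA-based library. It also narrows the estimate to clearly defined populations, potentially missing Helios-negative Tregs and cells in transition, but that is a number you could interpret.

I wouldn't run it as it stands, then. I'd add FOXP3 and Helios, set the gates on the tumour cells, and sort CD25-high, CD127-low, FOXP3-high, Helios-positive Tregs against FOXP3-negative Tconv, whatever their CD25. Before using patient material, let's confirm that your barcoded assay recovers receptors adequately from similarly small numbers of fixed cells.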